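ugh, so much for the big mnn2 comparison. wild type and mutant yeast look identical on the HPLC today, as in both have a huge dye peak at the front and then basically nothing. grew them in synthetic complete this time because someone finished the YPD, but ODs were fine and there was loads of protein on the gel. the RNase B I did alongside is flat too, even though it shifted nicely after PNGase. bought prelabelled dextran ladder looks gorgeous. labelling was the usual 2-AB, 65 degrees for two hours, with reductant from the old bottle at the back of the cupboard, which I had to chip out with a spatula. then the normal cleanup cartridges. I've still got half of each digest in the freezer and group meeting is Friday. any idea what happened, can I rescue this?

My bet is dead reductant, and yes, you can probably rescue this by Friday. Sodium cyanoborohydride takes up water and degrades, and having to chip it out is a bad sign. Without reduction, the 2-AB doesn't stay attached, so you get free dye and little else. RNase B shifted but gave no peaks, which puts the failure after release and clears your medium. The prelabelled ladder only vouches for the HPLC.

The runner-up is the cleanup, since glycans wash straight through HILIC cartridges if the load or washes contain too much water. Wet samples, old DMSO or forgotten acetic acid can also spoil the labelling.

Leave the yeast digests frozen for now. Borrow or buy fresh cyanoborohydride, or use 2-picoline borane, and make fresh mix with about 0.35 M 2-AB and 1 M reductant in 70:30 DMSO and glacial acetic acid. Add 5 to 10 µL to thoroughly dried RNase B glycans, and to some unlabelled dextran or maltodextrin, then give them two hours at 65 degrees. Work in the hood and send the old bottle to hazardous waste, as it can release hydrogen cyanide.

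While that incubates, put some prelabelled ladder through a cartridge, keeping the flow-through and washes. If it goes missing from the eluate, remake the solvents, check the loading acetonitrile against the protocol and try another cartridge lot. If it survives and RNase B now gives Man5 to Man9, you're back in business. If only the freshly labelled dextran works, look at losses or buffer interference between digestion and labelling.

Once the control works, label half of each remaining yeast digest, so you still have a reserve. Allow one day for the test and another for the samples. For group meeting, remember that mnn2 mainly affects outer chain branching, so the small core peaks may look alike even when everything works. An invertase mobility comparison would be a useful backup.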